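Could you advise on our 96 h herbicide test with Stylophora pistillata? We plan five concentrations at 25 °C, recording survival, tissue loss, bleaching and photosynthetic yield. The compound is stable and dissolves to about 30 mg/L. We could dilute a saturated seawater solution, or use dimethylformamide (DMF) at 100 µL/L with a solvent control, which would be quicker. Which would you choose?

The quicker route rests on declaring an additive harmless because certain reactions fail to appear. Each of those reactions takes more than stress alone, so their absence can understate it. There is a similar problem with RNA-cutting Cas13d enzymes. One leaves ribosomal RNA intact, and so passes a common damage check, while upsetting many genes, possibly because it favours other RNAs.

Your four endpoints could likewise pass the DMF, and you would report herbicide thresholds without knowing that a second stressor was present. In Montipora digitata they show no detectable effect at 1,500 µL/L, yet the coral can extrude its digestive filaments below 100 µL/L. This is unexplained, the evidence is narrow, and I can only suspect it in Stylophora.

Still, I'd choose seawater. Stir excess herbicide in glass for at least 48 h at 25 °C, leave it for an hour, and draw the middle 80% for dilution. Renew at 48 h, or sooner if measured losses exceed 20%. Should you need DMF, hold it equal across treatments at about 6 µL/L or less. Score filament ejection under a stereomicroscope, and cut the solvent further if solvent controls eject more often than seawater controls.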